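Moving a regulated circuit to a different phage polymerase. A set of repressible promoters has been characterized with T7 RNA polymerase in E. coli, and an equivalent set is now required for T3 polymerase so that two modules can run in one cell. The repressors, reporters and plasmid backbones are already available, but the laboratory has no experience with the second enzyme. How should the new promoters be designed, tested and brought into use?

I would replace each T7 promoter with the T3 consensus, keeping the operator position relative to +1 and the reporter leader as close to unchanged as possible. Replace the whole promoter, although specificity lies mainly around positions −10 to −12. Start with your best two or three designs plus an operator-free control.

Express T3 polymerase from a low-copy, tightly inducible cassette with a weak RBS, since excess causes leak and slow growth. Titrate it, measuring ON, OFF and growth in triplicate. Test each promoter with T3, T7 and no polymerase to expose crosstalk. Your T7 repression values may not transfer, so titrate each repressor until output plateaus. Expect a floor that scales with polymerase level and promoter strength, which extra repressor will not remove. If repression is poor, lower the polymerase, weaken the promoter or move the operator closer.

Give each module its own repressor and tandem terminators, then remeasure them together, because they compete for ribosomes. Keep stocks with the polymerases uninduced.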